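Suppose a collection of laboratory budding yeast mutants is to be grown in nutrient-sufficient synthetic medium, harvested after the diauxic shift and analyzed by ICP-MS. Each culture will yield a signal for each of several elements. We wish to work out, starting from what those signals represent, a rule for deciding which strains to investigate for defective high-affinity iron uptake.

1. Begin with the pellet. Its metal comes from the cells and from whatever clings to them. Four washes with 1 μM EDTA at about pH 8 and four with deionized water reduce the second contribution.

2. After blank subtraction, the signal for an element is approximately S = c × b × p, where c is content per unit biomass, b is biomass and p is a response factor for that plate. Hence log(S/b) = log c + log p. Provided most strains are ordinary, subtracting the plate median removes the last term and leaves relative log content, x.

3. Notice that x describes an amount held, which is different from a rate of entry. A low-iron rule assumes that faulty uptake must reduce the amount. In these cultures that assumption fails: uptake mutants can show no significant shift in iron, or in copper, cobalt, manganese or zinc.

4. We therefore need an element that does respond, and this comes from observation. Molybdenum rises by a fifth or more, up to double, without FET3 or FTR1, and at least doubles without CTR1. A lack of usable iron is the probable trigger, though impaired respiration in general remains possible. Supplement the medium with 0.52 μM Mo so that it can be quantified.

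5. For each element, define d as the strain's mean x over four cultures minus the collection median. Test d against zero at a false discovery rate of 0.05.

6. Some iron- and copper-related deletions do not shift Mo, so it cannot be a requirement. The rule is thus a union: retain a significant d(Mo) > 0, d(Fe) < 0 or d(Cu) < 0. Its efficiency relative to other mutant hunts has yet to be measured.

7. Nor is high Mo sufficient, since some mitochondrial, vacuolar ATPase and transcription mutants share it. Uptake mutants may also respire poorly, and mitochondrial mutants may induce the iron regulon, so no single follow-up decides. Test every retained strain for iron-chelator sensitivity, regulon induction, iron or copper rescue, and glycerol growth with and without supplements, and classify it on all four.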